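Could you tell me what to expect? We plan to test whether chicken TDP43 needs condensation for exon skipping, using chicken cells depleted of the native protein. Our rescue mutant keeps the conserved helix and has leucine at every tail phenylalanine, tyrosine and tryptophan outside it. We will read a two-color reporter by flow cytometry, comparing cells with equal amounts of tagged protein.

Unequal expression is the usual worry, but your matched comparison covers that. I would look instead at how much you are changing to remove one behavior, since a sweeping intervention often disables neighboring functions too. Depleting the trafficking protein Sec22b to cut one delivery route in immune cells can also remove a class of endosomes, so that route may receive undue credit. I suspect your mutant will skip poorly and make condensation look more important than it is.

In human TDP43, an intact helix doesn't protect splicing, because two flanking tryptophans support skipping while being unnecessary for droplets. Changing just the phenylalanines to serine stops condensation and largely preserves splicing. Chicken needs its own check, so make phenylalanine-only and tryptophan-only variants, and measure droplets and skipping for each. Widen the substitution only if condensation persists.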